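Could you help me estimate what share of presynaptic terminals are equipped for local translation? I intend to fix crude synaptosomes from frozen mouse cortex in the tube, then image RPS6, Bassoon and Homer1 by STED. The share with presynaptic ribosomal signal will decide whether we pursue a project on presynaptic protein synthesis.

Attached fragments could lend terminals their ribosomes, so establish that you have single particles. Formaldehyde clumps suspensions despite short, chilled, quenched treatment, whereas EGS crosslinker adds no visible clumps, a purely qualitative observation. Fix for 10 minutes with 2–2.5 mM EGS in PBS, add glycine, and settle onto positively charged coverslips.

Limit centrifugation and waiting, because unfixed material aggregates too. Unfixed controls and serial dilutions cannot exclude that, so count particles sharing the largely exclusive markers VGLUT1 and VGAT. If you find them, reduce handling and recount before committing to the project.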